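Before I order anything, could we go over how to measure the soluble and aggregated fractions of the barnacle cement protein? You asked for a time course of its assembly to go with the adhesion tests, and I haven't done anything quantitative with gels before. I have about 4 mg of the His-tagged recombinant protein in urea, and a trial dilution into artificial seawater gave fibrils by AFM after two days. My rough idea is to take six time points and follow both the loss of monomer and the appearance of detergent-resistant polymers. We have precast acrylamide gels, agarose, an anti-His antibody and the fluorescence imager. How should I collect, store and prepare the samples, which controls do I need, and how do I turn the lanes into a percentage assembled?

Your plan works. I'd quantify by comparing unboiled and boiled samples on the precast gels, since resistant polymers stay in the well unless dissociated.

1. Spin the stock, then start three 0.5 mL reactions at your trial concentration, matching residual urea. At 0.2 mg/mL, that uses just 0.3 mg.
2. Sample at 0, 4, 12, 24, 48 and 72 hours, mixing first. Use low-binding tubes, as cement proteins stick.
3. Put two equal aliquots into reducing sample buffer with 2% SDS. Boil one and leave the other at room temperature, both for ten minutes. Spin a third at 20,000 g for 30 minutes and boil its supernatant likewise. Freeze everything at −80 °C.
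4. Load equal volumes, about 1 µg of starting protein, alongside a monomer dilution series to check linearity. Stain with SYPRO Ruby or Coomassie.
5. Using background-subtracted monomer bands, percent SDS-resistant is 100 × (1 − unboiled/boiled), and percent pelletable is 100 × (1 − supernatant/boiled).

Include protein kept in urea as your unassembled control. If the boiled signal falls over time, protein is sticking or resisting boiling, so compare against time zero and report that loss.

Before ordering, pilot this on your trial fibrils, fresh and frozen. Seawater salts can precipitate SDS, so dilute about fourfold first. Use 1.5% agarose with anti-His blotting to show polymers appearing, but not for percentages, because transfer varies with size.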